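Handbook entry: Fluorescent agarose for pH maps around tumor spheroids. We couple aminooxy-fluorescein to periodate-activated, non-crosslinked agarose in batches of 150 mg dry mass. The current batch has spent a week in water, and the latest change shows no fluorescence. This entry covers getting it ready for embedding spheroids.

Only the wash was measured, yet much of the dye inside may remain unbound after weeks in water.

1. Rinse with acetone and dissolve completely in 20 mL DMSO to dismantle the gel.
2. Add acetone to precipitate the polymer, then filter.
3. Soak overnight in 200 mL acetone to extract leftover dye, then filter, rinse and dry.
4. Recast, photobleach several spots and watch for 500 seconds, following one for 1–2 hours. Bound dye cannot move, so returning fluorescence means you should repeat the purification.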